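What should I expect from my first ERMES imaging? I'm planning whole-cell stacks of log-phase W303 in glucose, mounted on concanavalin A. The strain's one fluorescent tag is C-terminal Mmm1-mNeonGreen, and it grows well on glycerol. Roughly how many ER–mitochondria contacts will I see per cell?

You're equating a labelled spot with a structure, and labels often reach further than their first validation suggests. In worms, the "neuronal" rab-3 promoter can also become active in the ageing gut, so neurons may get credit for intestinal effects. Here, contacts would get credit for any cluster of ER-anchored Mmm1, pushing your count upward.

Expect five or six foci per cell, but also expect about a quarter of cells to contain foci with neither a mitochondrion nor detectable ERMES partners. Their cause is unknown, and glycerol growth doesn't exclude them. One per affected cell would add only about 5% to the mean, so your number could look perfectly normal. Tag Mdm12 or Mdm34 instead and add a matrix marker, or add that marker to your strain and count only foci adjoining mitochondria in individual slices.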